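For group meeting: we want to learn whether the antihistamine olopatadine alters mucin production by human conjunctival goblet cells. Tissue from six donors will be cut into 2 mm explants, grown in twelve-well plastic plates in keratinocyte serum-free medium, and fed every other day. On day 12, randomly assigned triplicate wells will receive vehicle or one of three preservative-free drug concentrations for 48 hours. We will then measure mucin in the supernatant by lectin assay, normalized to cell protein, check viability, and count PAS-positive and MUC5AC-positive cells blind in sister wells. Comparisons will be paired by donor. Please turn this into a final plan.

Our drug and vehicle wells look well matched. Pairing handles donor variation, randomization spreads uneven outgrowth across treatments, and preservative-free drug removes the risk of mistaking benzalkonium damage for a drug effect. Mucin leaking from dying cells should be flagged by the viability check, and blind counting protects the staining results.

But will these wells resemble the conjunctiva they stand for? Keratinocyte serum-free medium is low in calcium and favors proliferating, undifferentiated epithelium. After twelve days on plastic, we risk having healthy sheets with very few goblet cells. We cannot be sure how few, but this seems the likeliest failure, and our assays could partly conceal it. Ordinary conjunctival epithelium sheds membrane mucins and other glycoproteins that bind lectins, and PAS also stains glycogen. Even a truly MUC5AC-positive cell leaves open when its mucin was made. Are we looking at new product, or at stores carried over from the donor? First principles cannot settle that, and the answer we have rests on a small amount of experimental data. Under these conditions, the transcript tends to be nearly gone after the first week, yet stained cells and some secretion linger. Leftover stores may be the explanation. A null result at day 14 could therefore mean that olopatadine had no synthesis to act on.

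Our final plan begins with a drug-free pilot on one donor. We will measure MUC5AC mRNA, normalized to several stable reference genes, in day-0 epithelium and in explant-free outgrowths at days 7 and 14. Dosing on day 12 proceeds, with transcript measured alongside secretion, only if expression holds up against the fresh sample at both times. We should expect it to fail, in which case we will change the culture conditions and repeat that comparison before using the remaining donors.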